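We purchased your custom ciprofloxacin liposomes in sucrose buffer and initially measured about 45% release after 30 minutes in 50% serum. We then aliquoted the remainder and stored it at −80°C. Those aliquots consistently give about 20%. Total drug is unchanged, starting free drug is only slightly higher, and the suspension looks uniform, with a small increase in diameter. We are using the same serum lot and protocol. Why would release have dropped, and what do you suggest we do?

The likeliest explanation is that freezing crystallised the ciprofloxacin inside the liposomes. This is known behaviour: internal ice formation can trigger drug nanocrystals, while external sucrose keeps the vesicles largely intact. Crystallisation lowers the dissolved concentration that drives release, and can roughly halve the rate. The crystals can also elongate the vesicles, fitting your small size increase.

Fusion into vesicles with several bilayers could also slow release, but I'd expect more leakage and a larger size change.

I suggest the following:

1. Compare a thawed aliquot with material that has never been frozen, in the same serum run. Then freeze some of the latter overnight and retest. A drop after one cycle implicates freezing itself rather than storage time.
2. Follow release for several hours and include a fully lysed control, to confirm that release is slower and all the drug is recoverable.
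3. For direct confirmation, use cryo-TEM to look for rod-shaped crystals inside the vesicles. DLS cannot distinguish these from fusion.
4. If you need the original profile, use a replacement batch stored at 2 to 8°C, protected from light. Warming may not reliably restore the frozen material, and sonication risks leakage.

The frozen aliquots may still be useful as a slower-releasing formulation, but analyse their results separately. If frozen storage is essential, standardise the freezing and thawing procedure and characterise release after thawing. Adding surfactant before freezing is unlikely to preserve the original profile: polysorbate 20 or Brij 30 mainly adds a burst of free drug while the rest stays slow, and polysorbate 80 can clump the lipid despite the sucrose.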